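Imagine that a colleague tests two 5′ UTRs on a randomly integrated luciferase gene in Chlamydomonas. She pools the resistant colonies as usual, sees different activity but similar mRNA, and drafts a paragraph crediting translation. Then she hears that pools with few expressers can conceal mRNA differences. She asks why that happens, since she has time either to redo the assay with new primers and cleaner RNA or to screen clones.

The cause is unproven. Non-expressers might dilute the signal, or partial transcripts or leftover genomic DNA might mask it. New primers and cleaner RNA might help in the latter cases, whereas pooling highly active clones is known to reveal differences. She should screen.

She should assay about 160 clones per UTR against the parent, counting expressers because their frequency varies among labs. She should then retest each UTR's best five, pool equal cell numbers and repeat the RT-qPCR. Her paragraph should be rewritten around that comparison of top expressers, with the expressing fractions stated separately.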